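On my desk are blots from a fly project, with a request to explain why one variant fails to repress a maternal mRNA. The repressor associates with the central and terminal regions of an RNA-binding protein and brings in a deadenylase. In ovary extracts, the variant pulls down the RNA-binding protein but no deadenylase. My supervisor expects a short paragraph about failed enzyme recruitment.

That partner band arises from two grips, either of which may be enough to carry the protein through washing. I therefore cannot tell whether the variant has kept both.

I'll express tagged partner in three forms: complete, without its central region, and without its terminal region. Each gets tested against the normal and variant repressors used in the flies. Should the variant miss a form that the normal repressor captures, my paragraph must name two defects, either or both of which could prevent repression. Blaming recruitment alone requires both grips to hold independently.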